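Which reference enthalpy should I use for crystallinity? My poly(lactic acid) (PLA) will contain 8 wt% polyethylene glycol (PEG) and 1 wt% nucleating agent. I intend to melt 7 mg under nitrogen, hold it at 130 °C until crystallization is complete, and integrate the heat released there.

You would be choosing a constant for a modified material from knowledge of the original, which can import behaviour that no longer applies. Fusing an enzyme to a redox sensor, for example, can shift its calibration, so that the old value misreports cells.

In PLA, PEG extends α formation below 100 °C, where assuming the customary α′ overstates crystallinity. But that confusion requires crystals grown at low temperature. Yours will finish growing above 120 °C, where neat and nucleated PLA alike give α.

Assign α as usual. Divide the heat by the PLA mass fraction, 0.91, and then by Δhα = 45.7 + 0.74T − 0.0011T², which gives about 123 J/g at 130 °C.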